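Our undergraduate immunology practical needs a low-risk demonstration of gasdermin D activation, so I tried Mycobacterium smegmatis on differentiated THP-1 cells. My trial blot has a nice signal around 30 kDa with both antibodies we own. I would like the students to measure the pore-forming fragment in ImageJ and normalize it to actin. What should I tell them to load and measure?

Have them load a reference beside the infected and uninfected lysates. Prepare it from differentiated THP-1 cells using 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. After a long 12% Bis-Tris run and a short exposure, they should measure only the band aligned with the reference fragment.

Your signal could contain two bands, both recognized by both antibodies, with just the upper matching the pore-forming fragment. Boxing two equal bands doubles the answer. Evidence for this pattern is sparse, so check your lysates before class.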